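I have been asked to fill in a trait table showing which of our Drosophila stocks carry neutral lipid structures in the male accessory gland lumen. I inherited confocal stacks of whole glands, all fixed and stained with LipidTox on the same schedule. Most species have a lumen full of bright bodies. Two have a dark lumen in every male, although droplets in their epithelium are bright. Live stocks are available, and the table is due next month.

Before I type two zeros, I should ask whether dye ever touched the secretion. It has to cross the gland wall, and a fixed wall can exclude it in one species while admitting it in a relative. More males would repeat the same barrier. The bright species vouch for my reagents and microscope, and the epithelial droplets show only that dye reached the wall. For now, both entries are unknown.

What will decide them is staining opened glands, so I will plan around that.

1. I will dissect mature virgin males, fix the glands in 4% paraformaldehyde for 20 minutes, and stain an intact set with LipidTox at 1:50 in PBS for an hour.
2. I will inspect the lumen by bright-field and differential interference contrast (DIC), including living glands. Packed, unstained globules would suggest poor access, though DIC cannot identify lipid.
3. I will puncture further glands before staining, confirm in transmitted light that the contents remain, and image beside the hole. A positive species gets punctured too, to show that the structures survive my handling. I will avoid detergents and solvents, which can extract lipid.
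4. I will repeat this with LysoTracker Deep Red at 1:100 for an hour. It labels these structures without being lipid-specific, so it checks for a failure peculiar to LipidTox.

Luminal structures that stain for neutral lipid, in intact or opened glands, earn a "present". I will enter "absent" only if exposed contents are negative with both dyes and DIC shows nothing like the structures in positive species. Conflicting results stay unknown.

The table will list the intact, opened, DIC and second-dye results for both species, with any other material described separately. Absent will mean no detectable neutral lipid structures, since polar or finely dispersed lipid could remain. Evidence on how often walls block dye is thin, so I cannot guess either outcome.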